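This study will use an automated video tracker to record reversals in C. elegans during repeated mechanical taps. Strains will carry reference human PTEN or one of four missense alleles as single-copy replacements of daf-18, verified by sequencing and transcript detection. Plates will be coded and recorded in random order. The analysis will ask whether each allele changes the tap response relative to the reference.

All PTEN strains will share one complete layout: daf-18 promoter, GFP::T2A, cDNA, unc-54 3′ UTR and an unexcised selection cassette. This supports at least partial rescue, whereas a verified, transcribed insert between the native promoter and 3′ UTR can respond like a deletion, concealing differences between alleles. No element will be dropped, because the decisive one is unidentified. Taking plates as replicates, we will first compare the reference with same-day wild type and a matched null. Alleles will be built and analyzed against the reference once its rescue is clear.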